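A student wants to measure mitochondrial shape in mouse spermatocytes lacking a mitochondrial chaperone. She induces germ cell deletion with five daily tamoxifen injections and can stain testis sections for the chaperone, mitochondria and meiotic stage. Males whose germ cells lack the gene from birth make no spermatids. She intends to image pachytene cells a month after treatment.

Sample every two days from the last injection through day 8 before committing to a date.

**Which date should she choose?** She should take the earliest with mostly chaperone-negative pachytene cells and counts per tubule near those of treated controls.

**Why could that be so soon?** Proteins can decay within days without cell division. Rates differ, so she must stain to check hers.

**Why might mitochondria look normal after a month?** Deficient cells may have died without replacement, leaving her to image survivors that never lost the gene.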